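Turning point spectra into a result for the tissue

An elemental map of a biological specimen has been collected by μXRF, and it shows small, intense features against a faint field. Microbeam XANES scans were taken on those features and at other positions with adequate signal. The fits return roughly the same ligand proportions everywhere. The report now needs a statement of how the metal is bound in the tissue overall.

Do not average the fits and call the tissue uniform. Positions with adequate signal may be moderately loaded even when they look dark beside a hotspot. The faint field can hold most of the metal, with a different dominant ligand, and never enter the dataset.

1. Obtain a bulk XANES spectrum of matched tissue. This is the essential fix, because the hotspots must be compared with something that includes the dilute metal. Use frozen material or a broad beam on an intact specimen, since fresh grinding can expose metal to vacuolar acids. Base the overall statement on this spectrum.

2. Check what was sampled. Mark each position on the intensity histogram, allow for thickness, and label its loading high, moderate or low. Reach low loadings through longer counts, a wider beam or summed weak scans.

3. Calculate the sampled share of metal, w. On a representative map, sum the background-subtracted counts of all pixels in the sampled intensity range and divide by the map total. Then f_bulk = w × f + (1 − w) × f_rest, where f and f_rest are a species' fractions inside and outside that range. Point data alone only confine f_bulk between w × f and w × f + 1 − w.

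4. Refit all spectra with one calibration and one set of standards. For zinc, the histidine edge lies about 1 eV below the malate edge, and its white line is lower and broader. Apparent malate may be citrate or hydrated zinc. Confirm coordination by EXAFS, where Zn–O/N distances run about 1.96–2.03 Å when tetrahedral and 2.06–2.12 Å when octahedral.

5. See whether any blend of point spectra reproduces the bulk. If so, the concern fades. Otherwise, suspect missed metal or altered samples. Evidence for this effect is sparse and may partly reflect preparation, which you can check by measuring intact and ground material with the same broad beam.

Lacking bulk data, report only the measured positions and their relative loading, and say that overall speciation is undetermined.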